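The human NLRP1–DPP9 ternary complex contains DPP9, a complete FIIND (ZU5 plus UPA) and an additional free UPA. Because FIIND cleaves itself, you might expect it to supply that UPA during coexpression. But when GST–FIIND M1184V and DPP9 are coexpressed in Sf9 cells, SEC–MALS shows essentially bare DPP9 dimer, just as it does with uncleavable FIIND. The failure is easy to miss, because DPP9 still pulls down with FIIND and coelutes with it on preparative gel filtration.

Free UPA is the limiting component in this coexpression, and expressing it separately yields a complex that survives SEC–MALS. Cleaved FIIND runs as one particle, so ZU5 may hold UPA too tightly to release enough. That explanation isn't proven, and UPA might instead be released and then degraded. Monomeric FIIND alone binds DPP9 with rapid exchange and a Kd of a few micromolar, even when uncleavable or with Val-boroPro present. This weak binary complex probably dissociates during SEC–MALS.

Build the ternary complex as follows.

1. Coexpress SUMO–UPA with TEV-cleavable GST–FIIND (residues 1064–1376) and DPP9 in Sf9 cells. Fuse SUMO directly to residue 1213, so that its removal by the cells' own proteases exposes UPA's native N-terminus.
2. Prefer M1184V FIIND, which is almost entirely monomeric and gives better separated peaks. Wild type also forms the complex with added UPA, but produces oligomers that coelute with DPP9.
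3. Purify by GST capture, TEV cleavage and gel filtration. Do not treat pull-down or coelution as proof of ternary assembly.
4. Reinject the complex fractions for SEC–MALS, for example 50 µl at 0.5–1.0 mg/ml on Superose 6. Expect a double peak whose leading part is roughly 250 kDa, consistent with one FIIND and one UPA per DPP9 dimer. A mass near 200 kDa indicates DPP9 alone.

Start with added UPA in similar systems too, although the need for it isn't established for wild-type FIIND, cleavable full-length NLRP1, rodent proteins, other hosts or higher protein concentrations. Immobilized full-length human NLRP1 binds DPP9 over ten times more tightly by SPR without added UPA, possibly helped by avidity, so don't assume that the weak binding carries over. If you only want to measure binary binding by SPR, monomeric FIIND and DPP9 are enough.

Results differ between labs, so check this on your own material by running SEC–MALS on a small parallel preparation without SUMO–UPA. Keep SUMO–UPA in the coexpression unless that control also gives the heavier species and you have confirmed its composition.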